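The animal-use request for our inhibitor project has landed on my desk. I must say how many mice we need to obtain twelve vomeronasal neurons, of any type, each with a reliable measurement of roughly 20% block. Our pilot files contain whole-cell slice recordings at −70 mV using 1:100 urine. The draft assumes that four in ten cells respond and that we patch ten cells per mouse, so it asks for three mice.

I should budget for screening apical neurons with 10 nM 17β-estradiol 3,17-disulfate (E1050), and drop the estimate based on urine. The draft counts every responder as usable, but urine yields just a few picoamperes, and a fifth of that is lost in noise. With E1050 I can plan around 500 pA and a drop of about 100 pA.

The number of mice is then 12 divided by the product of cells patched per mouse, response rate and the fraction lasting through washout. If I assume half last, an optimistic 10% response rate means 24 mice. At 1% it means 240, and the rate could be lower, so calcium imaging to locate responders is worth trying.

Both yield and amplitude are uncertain, so I will request a pilot allocation to check them in our colony. Repeated vehicle pulses will also give me the coefficient of variation (CV). Each cell must last for n pulses per condition, with CV × √(2/n) below 0.07, before its value of 1 − I(drug)/I(control) counts toward the twelve.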